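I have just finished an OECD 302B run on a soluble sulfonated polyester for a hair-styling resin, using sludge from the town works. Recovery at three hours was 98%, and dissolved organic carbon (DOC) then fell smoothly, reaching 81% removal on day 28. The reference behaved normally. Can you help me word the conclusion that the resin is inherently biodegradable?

Claim only 81% DOC removal for now. Fragments formed after your three-hour check may have stuck to sludge or glass, leaving biodegradation much lower.

Repeat for 28 days in sealed respirometers with CO₂ traps, blanks and controls, measuring oxygen uptake and DOC in the same bottles. Use 100–500 mg/L sludge solids, at 2.5–4 mg per mg test carbon, with ample headspace oxygen. Calculate 100 × (test uptake − blank uptake)/theoretical oxygen demand, and base the claim on reaching 60%. A failing value far below DOC removal suggests that carbon left solution without being mineralized.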